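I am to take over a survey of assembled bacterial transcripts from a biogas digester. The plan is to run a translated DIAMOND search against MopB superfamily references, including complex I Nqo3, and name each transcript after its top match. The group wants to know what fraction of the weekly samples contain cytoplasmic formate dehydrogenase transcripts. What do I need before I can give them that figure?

Each name will come from a score summed over a long alignment, which cannot guarantee that the metal-binding residue is there. In BLASTX searches of prokaryotic genomes, apparent Nqo3/NuoG subunits, which lack that ligand, can be called formate dehydrogenase even with Nqo3 among the references. The evidence is thin and the rate unknown. For DIAMOND and transcripts, I'll treat it as a risk worth a cheap script, though the gain in accuracy is unproven.

Above all, the script must cover every hit, including the top scorers. I'll translate them, align them with references, and set aside any that are incomplete between the N-terminal iron-sulfur cluster and the ligand position. At that position, formate dehydrogenase needs cysteine or selenocysteine, so an in-frame UGA counts as a candidate.

If nearly all pass, I'll drop the exceptions. If many fail, I'll look at the neighbors of a few dozen wherever the assemblies extend far enough. Formate dehydrogenase partners or selenocysteine machinery would send me back to the translation and alignment. If the neighbors are nuo genes, I'll exclude those hits, try broader references, and recount.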